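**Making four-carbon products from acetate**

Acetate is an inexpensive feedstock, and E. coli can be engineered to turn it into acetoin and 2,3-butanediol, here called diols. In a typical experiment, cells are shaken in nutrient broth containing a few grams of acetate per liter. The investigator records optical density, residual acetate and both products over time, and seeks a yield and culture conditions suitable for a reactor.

A diol titer includes product from every usable carbon source in the broth. With 5–10 g/L yeast extract, cells may grow well yet make scarcely more diol with acetate than without it. A control detects this, but achieving conversion requires a different medium.

1. Compare your host with a derivative lacking ldhA and adhE. These deletions can help substantially even under aerobic conditions.

2. Replace the broth with well-buffered mineral medium containing trace metals, 5 g/L acetate and 0.88 g/L aspartate. This is the decisive step. Asparagine also serves, whereas glutamate and succinate work poorly.

3. Supply, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Omitting vitamins may matter little in flasks yet cost about half the reactor yield.

4. Start washed cells at OD600 0.5 and 30°C. For reactors, passage twice in production medium and transfer while growth is exponential.

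5. Test several aspartate doses, including zero, each with and without acetate. Keep the lowest that maintains net production, remembering that half the standard dose may barely support growth.

6. To raise titers, hold pH near 7 and restore acetate to 4 g/L in pulses. Aspartate is needed only at the outset. Avoid substrate-limited continuous feeding.

7. Sum both products and calculate net yield as (diols with acetate − diols without) / acetate consumed. Expect roughly 0.05 g/g in flasks and 0.07–0.09 g/g in reactors, against a ceiling near 0.37 g/g.

8. Verify that doubling aspartate raises only the background, and that production continues once aspartate is exhausted.

This guidance rests on limited work in E. coli W without isotope tracing. Why aspartate helps is unknown, some strains grow without it, and M9 and small amounts of extract remain untested. Repeat steps 5 and 8 for new hosts or products, particularly those made from acetyl-CoA.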